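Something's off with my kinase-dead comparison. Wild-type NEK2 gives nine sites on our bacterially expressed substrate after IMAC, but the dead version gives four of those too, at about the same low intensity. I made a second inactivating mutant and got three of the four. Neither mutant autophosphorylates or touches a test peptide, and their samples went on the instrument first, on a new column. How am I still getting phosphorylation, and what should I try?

My best bet is that those four sites were already on your substrate when it came out of E. coli. Bacteria can phosphorylate recombinant proteins at low levels, and IMAC makes even tiny amounts visible. Not every preparation has this background, so check yours with the controls below. Two inactive mutants and unchanged intensity with wild type argue against residual NEK2 activity, while your run order rules out column carryover. Three versus four is ordinary sampling near the detection limit.

The possibilities, likeliest first, are:

1. The substrate was already phosphorylated. The sites will be present in untreated substrate. Treat them as background, or remove them with lambda phosphatase and Mn2+ for 30 to 60 minutes at 30°C, then repurify before adding kinase.
2. Another kinase copurified with the NEK2 preparations, particularly if they came from insect or mammalian cells. The sites will need both ATP and a NEK2 preparation. Your test peptide could miss this activity. Wash more stringently or add size exclusion.
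3. A kinase copurified with the substrate. The sites will increase with ATP alone, and an extra ion exchange or size exclusion step should help.

To separate these, process untreated substrate, substrate plus ATP, dead NEK2 plus substrate with and without ATP, and the wild-type reaction together, in triplicate. Use one substrate batch and inject wild type last. If you can only afford one condition, run substrate plus ATP, which catches both 1 and 3. Keep the replicates, since a single control can easily miss sites that come and go.

Compare extracted ion chromatograms for each phosphopeptide, since absence from a search list doesn't mean absence from the sample. You can already do this for the missing fourth site. Keep a little digest from before IMAC to normalise loading, and check that the four spectra support the assignments.

The five sites seen only with wild type are your NEK2 candidates. Assign them to NEK2 once they rise reproducibly above the substrate plus ATP and dead kinase controls. If one of the shared four matters biologically, use dephosphorylated substrate or gamma-18O-labelled ATP to see whether NEK2 adds new phosphate there.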